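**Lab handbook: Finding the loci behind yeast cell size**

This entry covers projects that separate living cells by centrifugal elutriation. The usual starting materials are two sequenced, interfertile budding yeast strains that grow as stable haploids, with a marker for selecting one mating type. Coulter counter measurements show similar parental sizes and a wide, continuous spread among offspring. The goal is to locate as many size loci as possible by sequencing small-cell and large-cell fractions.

The customary design is to sporulate once and elutriate repeatedly, but this tends to undercount loci. Nearby alleles that enlarge and shrink cells are inherited together, and an elutriator, like a fluorescence sorter, responds only to their combined effect.

1. **Cross the strains and sporulate the hybrid.** Save some progeny for step 8.
2. **Isolate spores, mate them randomly in bulk, and sporulate again. Do this twice.** This step matters most, because new crossovers uncover masked loci and sharpen positions. Keep cultures large and unfractionated so that alleles are not lost with their neighbors.
3. **Recover over a million haploids of one mating type.** This preserves diversity and prevents further mating. Expand them to load the rotor.
4. **Collect roughly the smallest and largest 5%, keeping at least 100,000 cells each.** Disperse clumps first and confirm the difference after regrowth, since size also reflects cell-cycle stage.
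5. **Regrow for about 20 hours and fractionate each pool in the same direction, twice.** This chiefly strengthens signals that are already exposed, so omit it before shortening step 2.
6. **Sequence both pools, plus samples from before and after a run with all fractions recombined.** These controls measure handling noise.
7. **Score each variant with G = 2Σ O ln(O/E).** O and E are observed and expected allele-by-pool counts. Apply the sign of the frequency difference to distinguish opposing neighbors, smooth with a tricube kernel over about 40 kb, and call maxima and minima. Choose a threshold using the ratio of control to experimental peaks, which estimates the false discovery rate.
8. **Verify the map and the benefit.** Compare an independent replicate's overlap with that of permuted peaks. Support for this design comes from reporter expression and is mixed between laboratories, so it may not transfer. Process the saved progeny identically to see whether you gained loci.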